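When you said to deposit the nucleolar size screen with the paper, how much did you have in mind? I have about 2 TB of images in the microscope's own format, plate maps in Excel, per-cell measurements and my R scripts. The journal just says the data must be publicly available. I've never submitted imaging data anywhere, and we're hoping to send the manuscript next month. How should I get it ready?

Deposit the whole screen, including raw images, controls, non-hits, plate maps, measurements and scripts. I'd use EMBL-EBI's BioImage Archive, which is free and handles datasets of this size. The Image Data Resource is a good alternative for highly reusable screens, but it is selective and curation takes longer, so I wouldn't depend on it for next month.

1. Contact the archive this week with the size, file format and deadline, and ask about upload space and private reviewer access.
2. Keep the images in their native format, with companion files and folder structure intact. Check that a plate opens in Fiji through Bio-Formats, and convert to OME-TIFF only if needed.
3. Turn the plate maps into one CSV with a row per well, giving plate, well, replicate, gene, reagent identifier, control type and QC status. Check that Excel hasn't turned gene names into dates.
4. Build the archive's file list in R, linking each image to its plate, well, field and channels.
5. Export per-cell measurements, well summaries and hit calls as CSVs with the same identifiers. Add a README defining columns, units and exclusions.
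6. Describe the cells, staining, microscope, objective, pixel size and analysis, using the REMBI guidelines as your checklist.
7. Put the scripts, segmentation settings and package versions on GitHub with a licence, then archive a release on Zenodo for a DOI.
8. Generate checksums and upload by the transfer route they recommend. At a sustained 100 Mbit/s, 2 TB takes about two days, so allow a week.
9. Put the accession and DOI in your data availability statement, and set the release date to suit the journal.

Prepare one plate first and ask a colleague to reproduce its results from those files alone. That exposes missing information while it is still easy to fix.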